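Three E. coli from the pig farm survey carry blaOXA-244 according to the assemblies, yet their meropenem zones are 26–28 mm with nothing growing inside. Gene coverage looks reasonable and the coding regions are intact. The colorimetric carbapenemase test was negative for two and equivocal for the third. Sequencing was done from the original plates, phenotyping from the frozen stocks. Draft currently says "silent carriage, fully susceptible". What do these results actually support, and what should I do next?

Your results support carriage of blaOXA-244 with meropenem zones in the clinically susceptible range, but neither "silent" nor "fully susceptible". OXA-244 is a weak OXA-48 variant that often gives such zones and negative colorimetric tests. Zones below 28 mm also meet EUCAST's carbapenemase screening cutoff, with piperacillin-tazobactam or temocillin resistance prompting follow-up at 25 to 27 mm.

First, streak the frozen stocks and run an OXA-48-like PCR on several colonies, because the sequenced and tested cultures could differ through mixture, mislabelling or gene loss. From those same colonies, run an OXA-48 lateral flow test, temocillin and piperacillin-tazobactam disks, and ertapenem and meropenem MICs, with positive and negative controls.

A positive lateral flow shows the protein is made, ruling out silence. If PCR is negative, return to the original material and check sample identity and read contamination. If only PCR is positive, resequence that culture and inspect the upstream region before considering RT-qPCR.

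A clear overnight meropenem zone leaves heteroresistance undetermined, since inner colonies can emerge late in OXA-48-like producers. If you want to screen for it, reread at 40 hours, with a susceptible control and ideally a meropenem-avibactam disk to check for drug decay. A firm call either way needs population analysis.

For now, write: "Three isolates carried intact blaOXA-244 by sequencing. Meropenem zones were 26 to 28 mm, and colorimetric carbapenemase tests were negative in two and equivocal in one."

If the survey used carbapenemase-selective agar, mention that it can miss OXA-244 producers, so you may have underestimated prevalence.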